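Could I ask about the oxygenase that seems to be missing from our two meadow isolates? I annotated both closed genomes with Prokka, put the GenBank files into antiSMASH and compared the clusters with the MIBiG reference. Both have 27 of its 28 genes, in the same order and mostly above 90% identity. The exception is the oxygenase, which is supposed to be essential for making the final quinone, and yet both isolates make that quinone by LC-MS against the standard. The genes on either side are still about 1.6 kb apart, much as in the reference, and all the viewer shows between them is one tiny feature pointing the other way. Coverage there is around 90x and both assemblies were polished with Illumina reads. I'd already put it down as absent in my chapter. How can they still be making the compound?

My best bet is that the oxygenase is there and Prokka dropped it. A 1.6 kb gap is the right size, so check whether that tiny feature is a tRNA. By default, Prokka discards coding sequences that overlap predicted RNAs, even a doubtful tRNA on the opposite strand. If it is a short ORF, the gene caller may have picked the wrong strand in GC-rich DNA. Given an annotated GenBank file, antiSMASH uses the existing gene calls even with gene finding enabled, and two similar genomes can easily get the same mistake.

Rerun antiSMASH on both unannotated FASTA files with `--genefinding-tool prodigal`, which avoids Prokka's overlap filter. Then extract the gap plus about 200 bp on each side and align it against the MIBiG oxygenase protein with blastx.

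- A full-length match in one frame without internal stops means the gene is intact, and an antisense tRNA inside it is suspect. Add the CDS to your annotation, allowing for a GTG or TTG start, and flag the conflicting feature.
- A match split between frames or interrupted by a stop could be a remaining assembly error. Inspect the Illumina reads at that position, since their coverage can dip in GC-rich stretches despite good overall depth. Sanger sequencing of a PCR product will settle whether the break is real.
- If there is no match, or the break is real, run tblastn with the oxygenase against both whole genomes, including plasmids. An enzyme encoded elsewhere may do that step, which would take a knockout to confirm.

For now, change "absent" to "not annotated" in your chapter. If the gene turns up, report all 28 genes as present, noting the annotation conflict, and check any other claimed absences with tblastn.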